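Reading quickly, I'd have concluded that glutamate vesicles need chloride to acidify fully, since they can stall when gluconate replaces it around neurons. Yet with less HEPES buffer they finish, though slowly. Probably trapped buffer sets the endpoint once proton pumping is limited. So a plentiful ingredient, held constant, can shape a result that gets credited to the variable.

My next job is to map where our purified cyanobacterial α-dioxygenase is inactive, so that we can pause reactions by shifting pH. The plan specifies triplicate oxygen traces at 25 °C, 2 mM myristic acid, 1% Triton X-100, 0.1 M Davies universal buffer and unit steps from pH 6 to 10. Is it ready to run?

Again something plentiful never changes. My variable is pH instead of chloride, the mixture stands where HEPES stood, and a flat oxygen trace would be my stall. I could declare the enzyme inactive at pH 8, then have it keep working there in another buffer. The resemblance is only in the logic, since the mechanism of this inhibition is unknown.

The plan needs changing. α-Dioxygenases can lose much of their activity in phosphate and some sulfonate buffers, and the Davies mixture can hide activity everywhere but pH 7. I'll substitute 0.1 M acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. I'll run both Tris and glycine at pH 9, and confirm any apparent shutoff in a second buffer at the same pH.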